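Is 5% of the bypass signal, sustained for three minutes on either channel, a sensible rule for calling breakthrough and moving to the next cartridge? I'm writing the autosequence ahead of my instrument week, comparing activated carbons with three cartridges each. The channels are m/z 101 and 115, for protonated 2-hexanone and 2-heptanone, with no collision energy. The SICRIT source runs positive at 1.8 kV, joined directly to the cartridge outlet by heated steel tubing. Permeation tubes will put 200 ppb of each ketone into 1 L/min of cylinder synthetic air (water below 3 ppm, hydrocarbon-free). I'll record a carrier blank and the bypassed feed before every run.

Five percent of 200 ppb is 10 ppb, and three minutes should reject brief spikes. Triggering on either channel is sensible for first breakthrough, which will probably be hexanone. Heated steel limits wall losses, and the blank establishes background. All of this assumes, though, that m/z 101 and 115 respond consistently to the ketones.

The gas makes me doubt that. SICRIT is a discharge source, and its soft protonation relies largely on water-derived reagent ions. In an open arrangement, room air supplies the moisture. Here the source is plumbed directly to air containing less than 3 ppm water, and the carbon may initially remove some of that or release moisture it already holds. In such dry air, chemistry involving O2+ and NO+ can compete, producing adducts, radical cations and fragments. Zero collision energy won't prevent reactions inside the source. The protonated ions may well appear, but their yield risks being low and dependent on trace water.

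Would the bypass correct for this? Only if the ionisation conditions matched, and the cartridge is precisely what could make them differ. Each carbon could alter the water background differently, so an apparent difference in breakthrough might be a difference in sensitivity. A clean carrier blank wouldn't reveal that. There is also a risk that the two ketones compete for charge in the bypass, whereas hexanone emerges almost alone, making 5% of signal differ from 5% of concentration.

Humidifying the feed would alter the adsorption experiment, so the water belongs after the carbon. I would tee a small, constant flow of clean humidified air in just before the source, downstream of where the bypass rejoins, with excess flow vented. Blank, bypass and effluent then share the same moisture and dilution.

With that installed, run hexanone alone and then heptanone alone at 10 ppb once before starting the sequence. If each gives about 5% of its blank-subtracted bypass signal, clearly above noise, keep your rule. Otherwise, use the measured 10 ppb responses as the thresholds, retaining the three-minute hold.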